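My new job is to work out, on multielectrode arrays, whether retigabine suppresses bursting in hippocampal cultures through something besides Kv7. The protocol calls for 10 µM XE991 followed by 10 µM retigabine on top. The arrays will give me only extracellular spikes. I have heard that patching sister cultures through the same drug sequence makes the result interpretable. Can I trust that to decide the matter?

Without it, I could mistake restored Kv7 current for another mechanism. This XE991 dose leaves about half of cloned Kv7.3/Kv7.5 current, and retigabine takes it past baseline, though Kv7.4 gets little back. Other labs' results are mixed, so I need my own. Patching shows directly whether current returns, although a return wouldn't exclude additional targets. I'll record under matching conditions in vehicle, in XE991 until block settles, and in both drugs. Only if bursting falls with the current still essentially gone will I look beyond Kv7.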